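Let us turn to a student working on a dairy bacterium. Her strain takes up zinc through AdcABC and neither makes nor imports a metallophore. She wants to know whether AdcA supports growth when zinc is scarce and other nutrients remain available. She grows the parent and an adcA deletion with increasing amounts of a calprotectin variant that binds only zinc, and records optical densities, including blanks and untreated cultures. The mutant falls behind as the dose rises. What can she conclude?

She can take the straightforward reading, which is that AdcA helps these cells grow when zinc is withheld.

Recall when we would hesitate. Some bacteria have a second route to zinc, a secreted metallophore that binds several different metals. Native calprotectin holds manganese and ferrous iron as well as zinc, whereas the zinc-only variant leaves those two free. They seem to obstruct the metallophore route, although that explanation rests on limited evidence. In such cells, the variant can make AdcA look important even when it is dispensable against the native protein.

Now look at her organism. It neither makes nor imports a metallophore, so there is no such route to obstruct. The variant also supplies just the condition she set out to study. She can carry on as planned.

First, she confirms that all wells had the same medium, with the same calcium, manganese and zinc. Second, she checks that her doses take the parent from unaffected growth to strong inhibition. Third, she subtracts the blanks and divides each strain's optical density with protein by its optical density without. Call that ratio R. It allows for any difference in how the strains grow untreated.

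Fourth, she calculates the defect at each dose as one minus R for the mutant over R for the parent, that is, 1 − R(mutant)/R(parent). Zero means that the strains are equally sensitive, and one half means that the mutant retains half as much of its growth as the parent does. Finally, she repeats the measurement with independent cultures and, as with any deletion, checks that restoring the gene restores growth.

She then plots defect against dose and names the variant and medium in the legend. She needs no additional protein series to answer her question.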